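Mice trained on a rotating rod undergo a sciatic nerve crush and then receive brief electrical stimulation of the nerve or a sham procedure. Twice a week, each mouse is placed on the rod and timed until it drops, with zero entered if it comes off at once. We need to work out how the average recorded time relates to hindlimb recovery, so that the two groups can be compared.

A time requires both willingness and ability. Suppose a fraction p decline regardless of ability, while attempts have mean m and variance s². Mixing in refusal zeros gives mean (1 − p)m and variance (1 − p)s² + p(1 − p)m², diluting group differences.

Recovering m therefore requires recording effort separately. Since forelimbs are spared, predefine attempts as forepaw grasping with effort, scored blind. Average attempts, retaining inability zeros, and leave refusals blank after two rested retries. Report refusals by group, and reanalyze them as zeros in case they reflect impairment. This criterion is unvalidated, so pilot it on video, which also estimates p.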